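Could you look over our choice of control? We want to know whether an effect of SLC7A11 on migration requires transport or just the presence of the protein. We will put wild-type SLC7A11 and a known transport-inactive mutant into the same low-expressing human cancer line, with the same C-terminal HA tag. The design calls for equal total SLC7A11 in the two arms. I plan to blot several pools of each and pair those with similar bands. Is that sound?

Your control is transport-inactive, so the two arms are meant to differ in uptake while carrying equal amounts of protein. That makes abundance the right thing to match.

Band matching causes trouble when an engineered line is supposed to reproduce a natural line's activity. Low-expressing human cancer cells given tagged SLC7A11 can require more protein than a naturally moderate line for similar cystine uptake, and such pairs should be matched by uptake. You are comparing two constructs with one tag in one host, and equalising their uptake would erase the very difference you want to test.

Run the wild-type and mutant pools on a single blot, with parental cells as a negative control for the tag. Probe for HA, keep the exposure unsaturated and divide each band by its loading control. Then pick the wild-type pool and the mutant pool whose normalised signals agree most closely, and take that pair into the migration assay as you planned.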